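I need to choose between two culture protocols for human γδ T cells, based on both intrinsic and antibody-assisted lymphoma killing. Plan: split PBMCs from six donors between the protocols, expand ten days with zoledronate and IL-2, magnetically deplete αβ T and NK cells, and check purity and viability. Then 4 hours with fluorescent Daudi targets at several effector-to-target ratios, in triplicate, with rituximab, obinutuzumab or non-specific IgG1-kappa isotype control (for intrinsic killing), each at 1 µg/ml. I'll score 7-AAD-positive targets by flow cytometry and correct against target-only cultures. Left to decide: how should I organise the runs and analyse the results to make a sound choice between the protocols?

Run both protocols side by side for each donor, and base the choice on the six within-donor differences, assessing intrinsic and antibody-assisted killing separately.

Pairing matters because donors vary widely in γδ expansion and CD16 expression. Each donor's two cultures should share an assay day, Daudi batch and antibody dilutions, with plate positions and acquisition order balanced. Donors can be spread across days. Set ratios by viable γδ cell counts, record purity and yield, and use fixed gates.

Include target-only wells with each antibody, since obinutuzumab can kill some Daudi cells directly. Calculate specific lysis as 100 × (sample − matching target-only)/(100 − matching target-only), using percentages of 7-AAD-positive targets. Average the triplicates, because they are technical repeats and the sample size is six.

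Summarise each titration as mean lysis across the same ratios. The isotype curve gives intrinsic killing. For each therapeutic antibody, report total killing and the increase over isotype. Daudi cells are sensitive to these effectors, so judge that increase at ratios below the plateau, where there is room to see it.

Plot the paired differences with 95% confidence intervals, and use paired t-tests with Holm correction across the three antibody conditions. Decide beforehand what difference is worthwhile. Choose the protocol that consistently wins on one kind of killing without a meaningful loss on the other. If they trade off, follow the intended use, and if they are close, let yield and cost decide.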